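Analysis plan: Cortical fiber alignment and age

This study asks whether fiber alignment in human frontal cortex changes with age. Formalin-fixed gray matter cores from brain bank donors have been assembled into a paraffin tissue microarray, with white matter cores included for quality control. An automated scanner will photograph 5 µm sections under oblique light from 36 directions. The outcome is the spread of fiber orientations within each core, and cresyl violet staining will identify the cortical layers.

All scattered light scans for the outcome will be acquired with the paraffin still in place, using an exposure set on the waxed array. Wax probably strengthens refractive contrast around fibers. Xylene dewaxing reduces gray matter orientations to noise while white matter stays measurable, so the control cores could pass even if every cortical core failed. Staining restores the signal only partly and will follow scanning. Because evidence for this advantage is thin, we will verify coherent, repeatable cortical orientations in adjacent waxed sections and rescan one after dewaxing.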